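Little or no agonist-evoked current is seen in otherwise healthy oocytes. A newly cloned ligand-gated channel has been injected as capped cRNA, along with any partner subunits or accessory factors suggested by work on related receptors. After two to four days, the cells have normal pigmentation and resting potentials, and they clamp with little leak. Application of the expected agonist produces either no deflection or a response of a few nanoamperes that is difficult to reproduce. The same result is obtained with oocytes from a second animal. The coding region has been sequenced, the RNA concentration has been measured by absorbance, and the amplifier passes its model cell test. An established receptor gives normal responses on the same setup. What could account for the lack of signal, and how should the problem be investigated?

The likeliest causes are poor cRNA or a channel that cannot assemble and reach the surface with the partners supplied. Check the RNA first, because that takes an hour and absorbance says nothing about integrity. Run every transcript on a denaturing gel, and remake any smeared or short ones from purified, linearised template. Confirm the promoter, orientation and linearisation site too.

If the RNA is intact, compare about 5 and 25 ng of receptor cRNA, with and without helpers at a fifth of that dose, since excess helper can suppress expression. Vary subunit ratios and record up to day seven at 16 to 18 °C. Try partners from the channel's own species, and consider a Kozak sequence, Xenopus globin UTRs and a poly(A) tail to improve translation.

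For a homomeric nematode nicotinic receptor, helpers that work singly may fail when pooled, though how often is uncertain. Add candidates to RIC-3 one at a time before ruling them out, and keep a combination only if it beats the best single addition.

The channel may instead be present but hard to activate. Apply fresh agonist rapidly at up to 1 mM, holding at −80 mV and washing for several minutes, because desensitisation can hide responses. Then try other plausible transmitters and any known positive modulator.

If it stays silent, tag a subunit and compare total with surface protein. No protein points to translation or stability, internal protein to assembly or trafficking, and surface protein to the ligand or gating. Compare the sequence with orthologues for a missing signal peptide or exon, and fall back on coexpression with a functional relative's subunits.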